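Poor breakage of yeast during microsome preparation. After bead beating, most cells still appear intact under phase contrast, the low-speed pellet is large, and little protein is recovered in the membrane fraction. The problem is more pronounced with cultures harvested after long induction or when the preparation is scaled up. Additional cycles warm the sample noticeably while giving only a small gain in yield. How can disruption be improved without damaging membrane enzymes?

The likeliest cause is tougher walls in older cultures, compounded by poor bead motion at larger volumes.

- Keep the small-scale geometry by splitting the prep. Use 0.5 mm glass beads, with roughly equal volumes of beads and cell suspension, and leave room for movement.
- Beat for 30 seconds, six to eight times, with two minutes in ice water between bursts. Include 5 to 10% glycerol and protease inhibitors.
- Harvest earlier if activity allows, comparing 8, 16 and 24 hours of induction.

Beat a small portion of the same culture first. Good breakage points to scale, while poor breakage points to the walls. For those, use a chilled homogeniser at 25,000 to 30,000 psi, or Zymolyase followed by washing and Dounce homogenisation. Aim for about 70% breakage, and rinse the beads to recover trapped membranes.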